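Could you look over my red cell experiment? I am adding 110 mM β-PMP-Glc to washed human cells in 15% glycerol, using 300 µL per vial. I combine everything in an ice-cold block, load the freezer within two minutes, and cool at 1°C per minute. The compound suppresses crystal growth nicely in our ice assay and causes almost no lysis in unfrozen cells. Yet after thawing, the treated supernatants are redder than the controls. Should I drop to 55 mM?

Change the incubation first. Cold, brief contact can leave this additive 10–20 percentage points behind glycerol alone, and 55 mM can also be worse than none. Neither of your preliminary assays predicts freezing survival.

1. Keep 110 mM and give each vial 10 minutes at room temperature, timing the additions individually. I would expect this to turn the loss into a gain.
2. Confirm the window using 0, 5, 10 and 30 minutes, on the bench and on ice, with corresponding glycerol controls. The evidence for it is narrow, and waiting too long also costs recovery.
3. Nucleate at −5°C, hold five minutes, and cool at 1°C/min to −40°C before moving to −80°C. Moving earlier helps the control and can hide the benefit.
4. Thaw at 37°C. Calculate percent integrity as 100 × [1 − (1 − fractional hematocrit) × supernatant hemoglobin / total hemoglobin].
5. Only then titrate upward and downward. Measure methemoglobin in your best condition too, since intact cells can contain oxidized hemoglobin.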